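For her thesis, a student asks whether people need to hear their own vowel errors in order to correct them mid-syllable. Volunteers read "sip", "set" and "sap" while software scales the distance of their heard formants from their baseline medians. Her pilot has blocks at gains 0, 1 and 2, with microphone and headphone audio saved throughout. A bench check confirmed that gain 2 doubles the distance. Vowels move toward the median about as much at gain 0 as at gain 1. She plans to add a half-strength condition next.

**Question 1. Does the pilot show that correction works without auditory feedback?**

No, because she has not established what people heard at gain 0. The software's formant estimates and filters are imperfect. Their errors can be inconspicuous in a doubled deviation yet dominate one that was meant to vanish, so the bench check does not help. She should be prepared for about half the natural deviation to remain, and speakers might use it. Independence requires evidence of negligible heard deviation from early in the vowel.

**Question 2. How should she find the delivered reduction and choose the new setting?**

She should run an independent offline tracker on both audio channels, since logged targets describe only intentions. She then averages matching windows, 5–30% and 40–60% of the vowel, and converts each formant using c = 1200 × log2(F / baseline median). The medians must be offline values for the same speaker, vowel and window. A trial's distance is D = sqrt(c1² + c2²), and a speaker's remaining fraction is R = mean heard D / mean produced D.

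Gain 1 should return R close to 1. She should also view the tracks, as measurement errors and constant offsets can exaggerate R under attenuation.

If gain 0 gives R around 0.5, she already has her half-strength condition. Only a value clearly lower justifies raising the gain. Her own measurement must decide, because little is known about other implementations, intermediate gains or the residual's audibility.

**Question 3. What belongs in the final analysis?**

She should report every speaker's R and apply an exclusion rule chosen beforehand, such as attenuation with R of at least 1. Unchanged correction means that this measured reduction had no detectable effect. She should also follow produced distance in runs of about 15 trials, since whole blocks can conceal changes. Drift increases distance too, so any claim of greater spread, an effect not yet firmly established, needs 95% ellipse areas.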